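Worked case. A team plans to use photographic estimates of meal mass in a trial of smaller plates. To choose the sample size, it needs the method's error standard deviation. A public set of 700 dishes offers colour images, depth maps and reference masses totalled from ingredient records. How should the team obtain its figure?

The standard of comparison is itself a product of record keeping. Any gross slip in a component enters the total, and is counted as variance of the method under test.

If k of n references are too high by E, a true standard deviation s becomes about sqrt(s² + kE²/n). Suppose that s is 50 g and one ingredient is overstated by 8 kg. The result is roughly 300 g, and the team would recruit far more diners than it needs.

The references must therefore be checked for plausibility before any residual is calculated. Search for servings of several kilograms, ingredients far beyond normal portions, and totals that disagree with their parts. Consult the photographs, correct only independently supported mistakes, and exclude unrecoverable records. Report the standard deviation under both original and corrected labels, with the numbers of dishes affected, and size the trial on the corrected figure.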